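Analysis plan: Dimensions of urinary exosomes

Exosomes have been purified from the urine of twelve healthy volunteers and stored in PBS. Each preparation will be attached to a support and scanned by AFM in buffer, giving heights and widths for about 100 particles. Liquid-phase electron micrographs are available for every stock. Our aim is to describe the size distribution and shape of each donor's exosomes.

Primary measurements will use mica incubated successively with 0.01% poly-L-lysine, 0.2% glutaraldehyde and sample, for 30 minutes each with PBS rinses. We will forgo EDC/NHS on mixed carboxyl/methyl monolayers, which tends to yield fewer, shorter particles and can shrink size estimates about twofold.

Size will be (D²H)^(1/3), where H is height and D is tip-corrected diameter. Shape will be reported as immobilized. Since support for this choice is slight, we will check every distribution against its micrographs. Sparse coverage with absent large particles will prompt remounting on another surface, because no volume correction repairs rupture or selective capture.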